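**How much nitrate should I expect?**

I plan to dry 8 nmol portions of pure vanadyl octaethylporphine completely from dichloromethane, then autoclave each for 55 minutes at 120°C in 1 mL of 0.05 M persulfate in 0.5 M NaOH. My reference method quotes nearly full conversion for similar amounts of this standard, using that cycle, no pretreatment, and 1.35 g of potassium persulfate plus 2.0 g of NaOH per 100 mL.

**Best answer**

Solvent competing for the oxidant is no concern, since you are evaporating all of it.

You are, however, forecasting from someone else's yield, and that misleads when two reagents share a name but differ in composition. Persulfate digests this pigment poorly in weakly basic recipes, probably because its decomposition uses up the hydroxide, so a figure carried between recipes can be out tenfold.

That error requires the recipes to differ. Your reference's masses work out to 0.05 M persulfate and 0.5 M NaOH, exactly what you have, and the compound, load and heating also match.

Use the quoted yield as it stands. This strongly alkaline reagent converts nearly all of the dried standard's nitrogen without irradiation. At four nitrogens per molecule, expect close to 32 nmol of nitrate per vial after the usual blank subtraction, and run the digestion as planned.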